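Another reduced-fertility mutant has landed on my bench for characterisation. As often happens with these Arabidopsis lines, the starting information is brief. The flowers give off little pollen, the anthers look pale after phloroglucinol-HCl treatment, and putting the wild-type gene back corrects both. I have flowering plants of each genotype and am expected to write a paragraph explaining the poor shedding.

Above all, I must see whether the anthers open and what is in them. I will section buds and fresh flowers across stages 11 to 13 and stain with toluidine blue, expecting the septum to be open by 12 and the stomium by 13. I need the whole series because pollen that looks plentiful early can disappear later. Alongside it, I will put intact anthers in Alexander stain, which turns cytoplasm purple and leaves aborted walls green. Collecting shed pollen would not tell me whether the rest was trapped or missing. Every comparison needs wild type and at least three biological replicates.

This comes first because phloroglucinol mostly sees coniferaldehyde residues. An anther can be almost colourless, still lignified and perfectly able to open, with its pollen dying inside. The rescue does not connect the traits either, since one gene can have independent effects. I have little basis for saying how common that is, so even "likely impairs dehiscence" must wait.

Next I will check surviving grains for the normal three nuclei with DAPI and try germinating them in vitro.

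Then I will clear anthers and record endothecium autofluorescence on the confocal, using 405 nm excitation and a 420–530 nm window without changing settings between genotypes. Losing this signal too would support reduced deposition. Keeping it would suggest different composition, though proof would take chemistry.

Before attributing poor seed set wholly to pollen, I will give mutant pistils wild-type pollen. If they still fail, there is also a female defect. Reciprocal crosses of heterozygotes with wild type will expose gametophytic effects as heterozygous progeny falling below 50%.

My paragraph will blame dehiscence only for closed or late anthers containing pollen. If they open normally around collapsed grains, it will blame abortion and describe staining separately. Today I can write only that lignin content or composition may be altered and that the reason for poor shedding is unknown.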